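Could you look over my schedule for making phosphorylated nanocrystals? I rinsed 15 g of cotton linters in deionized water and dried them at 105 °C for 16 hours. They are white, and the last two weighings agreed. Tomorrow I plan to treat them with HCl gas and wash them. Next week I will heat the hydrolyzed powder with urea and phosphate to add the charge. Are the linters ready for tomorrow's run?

Oven mass loss reflects water leaving quickly and urea, if present, decomposing slowly. That is why unwashed urea/phosphate mixtures need two to three days at 105 °C before meeting HCl gas, which irreversibly blackens undercured material. Your linters have only seen water, and the urea comes after hydrolysis, so your matching weights mean they are ready. Let them regain about 6% moisture, apply roughly 1.1 bar HCl for four hours at room temperature, then flush, neutralize and wash as planned.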